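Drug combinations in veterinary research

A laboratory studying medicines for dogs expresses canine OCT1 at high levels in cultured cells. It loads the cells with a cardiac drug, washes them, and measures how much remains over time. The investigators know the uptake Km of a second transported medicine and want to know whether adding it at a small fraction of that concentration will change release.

Uptake constants describe entry and do not predict interactions during exit. A second OCT1 substrate can hinder export, perhaps after accumulating inside, and roughly double retention within two minutes. Low external occupancy and an absence of uptake inhibition are therefore both poor grounds for expecting little change.

Compare equally loaded cells with and without the second medicine at zero, 30 seconds, and 2, 5 and 10 minutes, including empty-vector controls. A treated-to-buffer retention ratio above one indicates slowed release. Doubling is thinly documented and may not carry over to another species or pair.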